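# Anti-GFP westerns miss many proteins known to circulate

When you validate circulating proteins by anti-GFP western, it is natural to run one positive control and read blank lanes as weak expression or failed secretion. But the assay misses known circulating proteins too. In unenriched hemolymph from third instar Drosophila larvae, loaded at 3.6 µg per lane, expect to miss about half or more, though that figure is rough. Candidates from a secretome screen, tagged by C-terminal GFP knock-in, give bands at about the same rate as known proteins. Whether these rates hold for other antibodies, smaller tags, adult flies or mammalian plasma isn't established.

Transcript abundance can fail to predict which proteins give a band, so don't assume that the missing ones are weakly expressed.

One guess at the cause is that GFP disrupts folding, stability or trafficking, or is cut off during processing. Alternatively, a light load and antibody background may simply hide the bands, in which case a more sensitive blot would recover them.

Whichever is right, start with a panel of several known circulating proteins, tagged like your candidates. One positive control is still enough to show that the blot works, but it cannot estimate how often the assay misses. Run the panel beside an untagged line, at your usual load and a several-fold higher one. Whether loading more recovers bands isn't established. The panel is doing its job if you can distinguish bands of the expected size from background and count the misses.

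Then compare your candidates' detection rate with the panel's at the same load. Similarly low rates mean that assay misses could account for the blank lanes, although this validates no individual missing candidate.

If known proteins stay missing at the higher load, the first thing to try on those samples is enrichment, such as GFP immunoprecipitation. Its benefit here isn't established, so see whether it recovers the missing controls.

For an important candidate that stays blank, overexpress the tagged protein from a UAS transgene and blot again. This can reveal a protein in hemolymph that is undetectable in its knock-in line, though that is known from a single protein. It takes an extra fly line and doesn't establish circulation at native levels.

Let the panel decide how you read a blank lane. If nearly all the known proteins appear at one load, use that load and give blanks more weight. If many remain missing, call the blanks inconclusive and use another assay before dropping those candidates.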